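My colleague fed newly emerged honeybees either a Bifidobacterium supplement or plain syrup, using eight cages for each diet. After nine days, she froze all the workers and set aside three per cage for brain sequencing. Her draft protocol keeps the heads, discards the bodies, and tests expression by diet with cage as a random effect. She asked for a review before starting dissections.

Nine-day-old caged workers can already be either nurse-like or forager-like, a distinction that may involve ten times more brain genes than gut bacteria do. Her cage term cannot identify which bee is which, so she must keep the bodies. She should analyze hexane extracts of unwashed, gutted abdomens by GC–MS, cluster the hydrocarbon proportions with reference nurses and foragers, and verify the labels against weight and hypopharyngeal gland size. Only then should she choose brains, balancing states unless diet changes their frequency. That would call for random selection, reported with and without state adjustment.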